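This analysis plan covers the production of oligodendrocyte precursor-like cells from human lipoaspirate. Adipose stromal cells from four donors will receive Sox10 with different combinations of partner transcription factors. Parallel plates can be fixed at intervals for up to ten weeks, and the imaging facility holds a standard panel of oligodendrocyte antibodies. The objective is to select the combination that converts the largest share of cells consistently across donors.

Stained cells can arise through conversion, baseline expression or Sox10 activity alone. In rat adipose stroma, Sox10 induces O4 and proliferation without full conversion, while MBP, MOG, CNPase and O1 are already present. Myelin-associated glycoprotein (MAG) is initially absent and appears early. Our provisional score is therefore 100 × MAG-positive, small-bodied, branched cells / intact nuclei, compared with Sox10 alone, from week four onward. Because the evidence comes from one laboratory's rat cells, we will establish human timing afresh and reject any marker widespread in vector-only or Sox10-only wells.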